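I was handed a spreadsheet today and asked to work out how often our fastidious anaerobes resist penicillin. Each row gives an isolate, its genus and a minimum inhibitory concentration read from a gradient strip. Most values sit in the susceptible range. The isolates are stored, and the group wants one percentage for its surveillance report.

Counting the resistant rows would probably give me too small a number. With these organisms, penicillin strips tend to read below reference agar dilution, so some resistant isolates will be entered as susceptible. Perhaps half the resistance could be hidden, but that figure is too weakly supported to use as a correction.

My effort therefore belongs with the susceptible rows. Rechecking only the resistant ones could never raise the count.

I can't manage the whole collection, so I'll draw a random sample of the susceptible isolates and run agar dilution on them, together with the few resistant ones. I'll include reference strains and keep the breakpoint identical for both methods.

My estimate will be p + (1 − p)q. Here p is the fraction of the collection that was strip-resistant and confirmed, and q is the fraction of my susceptible sample that proves resistant.

If the report is due before the plates are read, I'll label the percentage as strip-based and unconfirmed, and warn that the real figure may be substantially higher. I won't call resistance uncommon yet.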